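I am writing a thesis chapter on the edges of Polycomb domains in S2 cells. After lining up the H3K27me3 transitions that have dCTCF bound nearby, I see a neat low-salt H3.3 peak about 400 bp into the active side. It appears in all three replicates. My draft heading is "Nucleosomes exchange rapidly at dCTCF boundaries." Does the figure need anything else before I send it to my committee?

Overlay metabolic labeling of new histones (CATCH-IT) from S2 cells on those same boundaries, and let that track decide the direction. Expect it to dip below the flanks where H3.3 peaks, reversing your heading. H3.3 abundance depends on variant choice and residence time, so replicates cannot validate it as a rate. Check whether the dip survives accounting for nucleosome occupancy, and confirm that both signals rise at GAGA factor sites. Without labeling, write "H3.3 is enriched," adding that existing labeling evidence, limited to averages from one cell line, favors locally slower turnover.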